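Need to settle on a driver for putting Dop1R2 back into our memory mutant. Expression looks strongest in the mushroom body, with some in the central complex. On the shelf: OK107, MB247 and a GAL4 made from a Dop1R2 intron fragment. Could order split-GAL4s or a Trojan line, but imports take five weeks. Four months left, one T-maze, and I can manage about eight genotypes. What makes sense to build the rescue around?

I'd build it around OK107, with MB247 as confirmation. OK107 drives strongly in essentially all Kenyon cell classes, and its fourth chromosome insertion is easy to combine with your third chromosome mutation. It also expresses outside the mushroom body, so rescue with both makes a stronger case. MB247 largely misses the alpha'/beta' neurons, and the usual insertion is on the third, so start any recombination now.

My eight would be wild type, mutant, mutant with UAS alone, mutant with each driver alone, both rescues, and OK107 driving the cDNA in wild type, since extra receptor could itself alter memory. Allow six weeks for stocks, then aim for 8 to 12 reciprocal performance indices per genotype, with matched backgrounds and genotypes interleaved across days. Check odour and shock avoidance too.

I'd leave out the intron GAL4, because one fragment may capture only part of the native pattern, making a failure hard to interpret. An extra copy of a gene's own enhancer might also disturb behaviour and mask a rescue, so if you use it later, first test it alone in wild type.

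Order the Trojan now as a fallback. If neither driver rescues, it should reach the other cells that normally make the receptor, including the central complex, and it may double as a mutant allele. Split-GAL4s become worthwhile once you have a rescue to narrow down. If OK107 works early, I'd spend the remaining time on adult-only rescue with tub-GAL80ts.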